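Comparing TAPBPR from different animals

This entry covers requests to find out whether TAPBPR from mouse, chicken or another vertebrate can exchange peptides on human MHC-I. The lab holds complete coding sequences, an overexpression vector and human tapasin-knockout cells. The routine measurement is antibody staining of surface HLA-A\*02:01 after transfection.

Most people would start by transfecting each intact gene and ranking the staining. However, natively anchored TAPBPR can rescue without binding folded MHC-I, probably by assisting nascent molecules in the ER.

1. Join each luminal domain to the HLA-G transmembrane domain. This matters most, because letting TAPBPR reach the surface makes rescue a useful proxy for editing.
2. Include human wild type and its TN6 interface mutant with both anchors. TN6 cannot engage folded MHC-I, so it exposes rescue by other routes.
3. Calculate (test − vector)/(human wild type − vector) within each format, to remove background. Expect TN6 to be high with the native anchor and near zero as a chimera. If its chimera rescues, draw no conclusions about editing.
4. Stain for total and surface TAPBPR, because heavy intracellular accumulation may trap MHC-I. Chicken TAPBPR can fail as a chimera despite having an active ectodomain.
5. Assay purified ectodomains for fluorescent peptide loading, including apparent failures. The cellular evidence is limited to overexpression in one line, so other species need this direct check.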